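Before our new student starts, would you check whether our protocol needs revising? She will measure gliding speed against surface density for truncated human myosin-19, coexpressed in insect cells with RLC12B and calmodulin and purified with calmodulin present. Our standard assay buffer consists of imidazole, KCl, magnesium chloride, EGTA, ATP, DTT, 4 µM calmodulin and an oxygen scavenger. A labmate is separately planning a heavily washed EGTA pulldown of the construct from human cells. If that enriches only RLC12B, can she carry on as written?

Yes, she can. A result like that causes trouble when someone uses it to choose the assay supplement. Heavily washed EGTA pulldowns of this motor enrich RLC12B but not calmodulin, and a person who adds back only RLC12B gets uniform gliding at a fraction of full speed. Your buffer already has 4 µM calmodulin in EGTA, with no free RLC12B, and your motor is made with both chains. Those conditions support full-speed gliding, so her work can follow the usual order.

1. She should express and purify the motor just as you do now. RLC12B is a real partner that binds the middle IQ motif, and coexpressing it is fine.

2. She should coat flow cells with a dilution series from one preparation, block the surfaces and introduce fluorescent actin by your normal procedure.

3. She should start movement with the standard buffer at every density. Its calmodulin supplies what the motor still needs after purification, and its EGTA keeps away calcium, which slows this myosin.

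4. She should film at a constant temperature, record filament speeds and the fraction moving in each chamber, and plot both against motor loading.

5. She should keep the same recipe when the pulldown comes back. Enrichment of RLC12B is no reason to add more, since an excess slows the calmodulin-supplemented motor in EGTA.

If your labmate wants a fuller list of light chains, the way to get it is to run 1 mM calcium and 1 mM EGTA pulldowns side by side, each against a construct without IQ motifs, and take candidates from either. Calmodulin shows up in the calcium condition. Your student has no need to wait for that, so hand her the protocol unchanged.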